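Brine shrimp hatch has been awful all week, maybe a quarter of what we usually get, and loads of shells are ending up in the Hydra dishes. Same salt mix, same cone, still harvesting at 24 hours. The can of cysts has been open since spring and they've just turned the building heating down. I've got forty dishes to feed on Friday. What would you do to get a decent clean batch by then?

Cold is my best bet, since it slows hatching and leaves unhatched cysts that sink with the shrimp. Hold the cone at 26 to 28 °C in a heated water bath, with steady light, vigorous aeration and about 1 to 2 g of cysts per litre.

The open can may also have deteriorated with damp. Today, run old and fresh cysts side by side in the warm. If only the fresh ones hatch well, replace the can and store it airtight in the fridge.

For Friday, start cones on Wednesday evening and Thursday morning, doubling up if you only have old cysts. Turn off the air for ten minutes, discard the bottom sediment, and draw the shrimp towards a light. Pipette them off, repeat if shells remain, and rinse in Hydra medium.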